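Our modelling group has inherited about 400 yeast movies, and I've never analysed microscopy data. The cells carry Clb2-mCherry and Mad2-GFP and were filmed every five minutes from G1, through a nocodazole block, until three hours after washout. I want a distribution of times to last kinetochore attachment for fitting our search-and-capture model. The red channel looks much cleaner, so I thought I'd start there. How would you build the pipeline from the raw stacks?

Start with green, because Mad2-GFP foci mark unattached kinetochores. Clb2 loss shows only APC/C activation. Even after washout, many cells, possibly most, slip past the checkpoint with Mad2 still localized, so red isn't even an upper bound on attachment time.

First get the washout times, pixel size and z spacing, and score about 30 cells by eye in Fiji. Then, in Python, subtract background, correct uneven illumination and drift, segment with YeaZ or Cellpose (on brightfield if available), and track mothers with their buds. Use red to locate nuclei, and smooth its mean over mother and bud to find where sustained decline begins.

Detect green spots in 3D with a Laplacian of Gaussian filter. Mad2 also sits at nuclear pores, so set the threshold using G1 cells as negatives and arrested cells as positives. Call attachment when the last focus disappears for at least two frames, starting no later than the onset of Clb2 decline. A focus remaining at onset means slippage, even if it later vanishes. Check against your manual scores and nearby thresholds, and confirm that Clb2 falls after attachment calls, which helps exclude bleaching or defocus.

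Record the last positive and first negative frame relative to washout, and fit these as interval-censored times. Keep cells still arrested with foci as right-censored, and retain movie identity to check batch effects. Allow a lag for drug clearance, microtubule regrowth and Mad2 removal. Report slippage and model it as a competing outcome. It probably gets easier as fewer kinetochores remain unattached, so dropping or simply censoring those cells can bias the fit.

If green defeats automatic detection, hand-score a few hundred cells.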